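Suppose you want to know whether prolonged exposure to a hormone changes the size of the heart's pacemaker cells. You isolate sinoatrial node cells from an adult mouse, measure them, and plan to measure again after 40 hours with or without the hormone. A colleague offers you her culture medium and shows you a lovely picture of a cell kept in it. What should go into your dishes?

Ask what the rest of her dish looked like. In the familiar 10 mM butanedione monoxime, a few cells stay beautiful while the population shortens and rounds, just as it would without an uncoupler. That could swamp your hormone effect.

Reach for 20 µM (S)-nitro-blebbistatin, and you keep both length and spindle fraction. With ordinary blebbistatin, around 6.5 µM, you keep length but slightly fewer spindles.

Not every lab sees this, so compare them yourself, alongside drug-free medium. Take random wide fields at both times, trace midlines, and divide elongated cells by all cells, round ones too.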